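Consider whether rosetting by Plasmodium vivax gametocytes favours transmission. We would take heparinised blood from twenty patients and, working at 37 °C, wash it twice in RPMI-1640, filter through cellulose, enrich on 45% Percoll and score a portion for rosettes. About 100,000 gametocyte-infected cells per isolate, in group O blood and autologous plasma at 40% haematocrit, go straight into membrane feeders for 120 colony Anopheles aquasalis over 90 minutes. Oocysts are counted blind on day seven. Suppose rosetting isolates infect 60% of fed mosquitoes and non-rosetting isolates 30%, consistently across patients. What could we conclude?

Let's follow the gametocytes from the patient to the feeder. They are washed, filtered and spun through Percoll, and we might worry that this damages them or triggers premature gamete formation. The main trigger during handling is cooling, helped by rising pH, and we are working at 37 °C in buffered medium. Some infectivity may still be lost, but every isolate gets the same treatment. To create a gap of 60% against 30%, handling would have to harm non-rosetting isolates selectively, by enough to cut their infectivity by half or more. We have no good reason to expect that, and both groups plainly remain infectious. Processing may shift the absolute rates, but it is an unlikely source of the difference.

Next we ask what else travels with an isolate. We have fixed the gametocyte number and haematocrit and used group O blood, which removes the most obvious alternative, that rosetting isolates simply deliver more parasites. Gametocyte maturity, sex ratio and antibodies in the autologous plasma still vary, and each can move infectivity substantially. To explain our result, though, one would have to track rosetting consistently across patients. Random variation would not readily do that, although a shared cause, such as plasma that affects both rosetting and fertilisation, remains possible. That limits what we say about mechanism without undoing the association.

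So we can conclude that, at a matched gametocyte dose, rosetting isolates infect about twice the proportion of An. aquasalis in this feeding system. That supports the idea that rosetting favours transmission, although it does not show that the rosette itself is responsible or give the size of the effect in natural bites. To take the causal step, we would split individual isolates and compare intact with disrupted rosettes in the same plasma, with matched handling.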